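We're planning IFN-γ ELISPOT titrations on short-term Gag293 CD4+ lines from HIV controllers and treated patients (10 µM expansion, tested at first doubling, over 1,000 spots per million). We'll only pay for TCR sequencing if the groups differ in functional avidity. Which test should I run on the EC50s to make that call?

Compare each line's lowest dose giving at least twice background as well as its EC50, diluting until every line turns negative. Whatever test you pick, expect similar EC50s, even though controller lines keep responding to far less peptide. Their responses are also larger, which itself lowers that endpoint, so subtract background and normalize each curve to its own top. If controllers still lead at low doses, report that with EC50 and go ahead with sequencing. If the curves superimpose, base the call on EC50 and report magnitude separately.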